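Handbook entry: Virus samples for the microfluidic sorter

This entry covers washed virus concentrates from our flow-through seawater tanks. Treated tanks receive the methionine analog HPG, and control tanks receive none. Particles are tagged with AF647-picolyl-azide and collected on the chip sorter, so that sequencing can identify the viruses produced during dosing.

1. Purge all solutions with argon, because oxygen depletes catalytic Cu(I).
2. Bring samples and controls to 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine to sustain catalysis and limit damage.
3. Add only 0.1 µM dye, which probably reduces nonspecific sticking.
4. **React for six hours**, sealed, in darkness at room temperature. Virions approach the detection limit, and a standard half hour may leave them invisible.
5. Wash away free dye before sorting. The best duration is unsettled, so check separation from controls against 30-minute aliquots.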